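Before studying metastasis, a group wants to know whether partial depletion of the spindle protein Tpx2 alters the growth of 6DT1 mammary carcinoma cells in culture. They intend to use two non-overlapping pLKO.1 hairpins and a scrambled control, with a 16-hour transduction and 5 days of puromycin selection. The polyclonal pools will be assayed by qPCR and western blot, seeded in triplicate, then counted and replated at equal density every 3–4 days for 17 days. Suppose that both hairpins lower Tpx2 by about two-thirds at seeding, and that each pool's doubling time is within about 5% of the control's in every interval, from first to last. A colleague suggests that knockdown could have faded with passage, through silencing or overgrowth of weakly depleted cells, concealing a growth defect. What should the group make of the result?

Fading knockdown could conceal a defect only if depletion were lost before growth was measured. Here Tpx2 was down by about two-thirds at seeding, and silencing or overgrowth is unlikely to erase that within the first 3–4 days. Overgrowth also requires well-depleted cells to grow more slowly, so the pools would lag initially and then catch up. Instead, both independent hairpins matched the control from the first interval onwards. Fading therefore does not explain the result, whatever the Tpx2 level was by day 17. The group should conclude that reducing Tpx2 by about two-thirds has no appreciable effect on 6DT1 growth under these culture conditions.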